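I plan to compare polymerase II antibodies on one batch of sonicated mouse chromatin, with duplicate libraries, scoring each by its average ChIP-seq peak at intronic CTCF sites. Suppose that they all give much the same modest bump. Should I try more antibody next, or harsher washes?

Your benchmark assumes that distinctive sites report on the same scale as their surroundings. Where they don't, a difference in yield looks like biology. In brain slices, for example, neurons expressing Fos give less calcium signal per spike, for unknown reasons, so equal firing looks unequal.

Here the CTCF sites over-report, probably because open chromatin releases DNA readily. Good and useless antibodies could earn the same score.

Sequence matched input next, at similar depth. It can show a two- to threefold bump by itself, even when IgG is flat. Test ChIP reads per input read at your sites against position-matched unbound sites, and drop this benchmark if they agree. Transcription start sites should stay enriched, but that doesn't prove specificity. Wherever ChIP exceeds input, exclude an input dip and verify occupancy independently before scoring antibodies there.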